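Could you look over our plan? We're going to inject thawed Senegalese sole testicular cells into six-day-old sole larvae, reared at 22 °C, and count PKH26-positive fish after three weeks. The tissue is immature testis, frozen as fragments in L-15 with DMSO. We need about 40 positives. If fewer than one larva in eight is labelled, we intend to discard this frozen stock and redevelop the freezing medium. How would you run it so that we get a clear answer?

A low count from this plan would make your frozen stock look faulty when it might be perfectly usable. Six-day-old sole incorporate thawed cells at less than half the rate of larvae entering metamorphosis, so ordinary cells could fail your cutoff. Move the injection before changing the medium.

1. Watch the tank and inject at the onset of metamorphosis. At 22 °C, expect it about 10 days after hatching, at 5.2 mm. Keep that day clear, as postponing to day 16 or 20 also loses more than half the yield.
2. Set aside about 200 larvae for injection, five for each positive you need, and keep more siblings uninjected.
3. Thaw vials for 140 seconds at 40 °C, taking enough to cover losing about half the cells.
4. Dissociate each vial's fragments in 1.5 mL PBS containing 0.25% trypsin, 0.5% FBS and 200 units of DNase I, for two hours at 22 °C.
5. Add 500 µL L-15 with 0.5% FBS to stop digestion. Pass the cells through an 80 µm filter, wash twice (400 g, 10 minutes, 15 °C) and stain with PKH26.
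6. Anaesthetise for one minute in seawater with 75 mg/L MS-222. Deliver about 13 nL into the peritoneal cavity through a needle opening of 40–60 µm.
7. Keep the injected fish and their controls at 20 °C for three weeks, then fix in Carnoy's solution to avoid fixative autofluorescence.
8. Calculate incorporation as larvae with abdominal label divided by all larvae injected. Report survival on its own, and expect it to resemble that of the controls.

You should see label in roughly a quarter. If the rate falls far below that with hosts at the right stage, look at cell quality and scoring. Keep the stock and your current medium, and rebook the session for about day 10.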